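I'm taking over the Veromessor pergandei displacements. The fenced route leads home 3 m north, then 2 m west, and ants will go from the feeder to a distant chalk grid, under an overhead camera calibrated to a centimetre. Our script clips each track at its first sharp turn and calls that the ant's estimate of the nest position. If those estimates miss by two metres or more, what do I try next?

With that calibration, camera error couldn't account for such a miss. I should think about what the clipping assumes, which is that directed travel has only one direction. A route learned in pieces breaks that assumption, since a turn can be the seam between two pieces.

Here the script could be deleting the entire westward piece. That alone would leave every estimate two metres east of the nest, and I'd be blaming the ants for our editing.

Foragers of this species can change to the next leg's bearing away from all pheromone and familiar scenery. Path integration is the probable trigger. They can turn at 40–80% of the outer leg, so I mustn't demand a full three metres before accepting a switch.

I'll keep five minutes of each track and segment it at turns over 60° maintained for 20 cm. If a Rayleigh test finds the second segments directed, I'll compare their 95% confidence interval with west. I'll also recalculate the nest bearing from each turn and compare it with the observed heading in a paired circular test, to distinguish retracing from a shortcut. Only when headings scatter will I mark a likely search onset.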